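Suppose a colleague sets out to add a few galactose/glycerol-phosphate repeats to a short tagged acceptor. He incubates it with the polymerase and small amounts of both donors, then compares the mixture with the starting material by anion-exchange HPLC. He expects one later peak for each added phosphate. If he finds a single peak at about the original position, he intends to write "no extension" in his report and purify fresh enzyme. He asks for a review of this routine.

A quick verdict of "no extension" could label a successful synthesis a failure. For the repeat built by Cps7D, run on CarboPac PA100 with NaCl at pH 8, short tagged acceptors can gain at least five complete repeats while barely moving. Galactose brings elution forward, glycerol-phosphate delays it, and the two roughly cancel. Poly(glycerol-phosphate) acceptors carrying a short stretch of these repeats even elute ahead of the starting material. Other columns and eluents are untested, so an unmoved peak on those is inconclusive too.

The main change he needs is to judge the reaction by high-percentage PAGE, which separates by size and charge and does not depend on how the chain binds a column.

1. He should set up a parallel reaction without acceptor. Untagged polymer made from scratch also stains, so stained material alone does not show that his acceptor grew.
2. He should prepare both reactions and the unreacted acceptor for loading, starting with 10 µl of sample and 10 µl of 2 M sucrose.
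3. He should run them in neighbouring lanes of a 25% gel and stain with Alcian blue/silver.
4. He should look for products in the complete reaction that neither control contains. These show extension, although they do not give a repeat count, because resolution at one to five repeats is not established.
5. If there are no such products, he should try each donor alone and look for an HPLC shift before declaring the enzyme inactive. Single transfers are visible because no opposing shift follows.

His HPLC method also remains useful for intermediate to long polymers, which elute later as they lengthen. For this short reaction, he should postpone the new purification and run the three lanes. On seeing acceptor-dependent products, he should report extension and keep using the enzyme he has.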